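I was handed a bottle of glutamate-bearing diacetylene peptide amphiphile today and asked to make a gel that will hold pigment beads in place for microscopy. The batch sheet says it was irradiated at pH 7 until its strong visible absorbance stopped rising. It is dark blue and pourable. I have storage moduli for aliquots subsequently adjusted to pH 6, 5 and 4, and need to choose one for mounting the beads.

Diacetylene monomers seem to need a particular packing geometry to polymerize, so a firmer acid gel can yield less polymer than a neutral liquid. That matters when the pH is lowered ahead of irradiation. With fresh monomer, I would start at pH 7, irradiate samples on either side too, and choose by absorbance integrated from 400 to 700 nm.

This bottle has already been through that reaction, though. It was cured at neutral pH, the spectrum confirmed polymer formation, and mounting the beads involves no further curing. Mild acidification will not undo the covalent backbone. Its job here is simply to make finished fibers stick together, and the moduli I have describe the material we will actually use.

I will therefore choose in the ordinary way. I'll take the pH that gives the highest storage modulus while keeping the gel uniform, stir the beads into the liquid, and acidify to that value. Then I'll check that they stay still for the length of an imaging session. There is no reason to run a polymerization screen for this job.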